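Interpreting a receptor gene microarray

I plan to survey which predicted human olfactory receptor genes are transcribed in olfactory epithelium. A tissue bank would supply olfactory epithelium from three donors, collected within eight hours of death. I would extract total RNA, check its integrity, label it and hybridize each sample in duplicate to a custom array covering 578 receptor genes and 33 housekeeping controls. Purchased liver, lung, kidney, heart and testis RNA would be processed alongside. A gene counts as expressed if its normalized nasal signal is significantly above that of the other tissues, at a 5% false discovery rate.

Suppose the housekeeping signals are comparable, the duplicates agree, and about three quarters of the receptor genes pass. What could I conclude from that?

You could conclude that roughly 430 of the 578 receptor genes are transcribed in human olfactory epithelium, at levels above those in your comparison tissues. At a 5% false discovery rate, about 20 of those calls might be false.

Olfactory epithelium is patchy in adults, so a post-mortem sample could consist largely of respiratory lining. However, tissue without olfactory sensory neurons would give little receptor signal, and hardly enrichment of hundreds of receptor genes over five other organs. Any admixture would dilute the signal and cost you some weak positives, so the result itself is good evidence that you received the right tissue. Comparable housekeeping signals and agreeing duplicates also argue against poor RNA or uneven hybridization as the explanation.

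The remaining quarter should be described as not detected by your criterion, since a gene could be used by very few neurons or be equally expressed in a comparison tissue. Your finding is that most of the predicted repertoire is transcribed in the tissue responsible for smell.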